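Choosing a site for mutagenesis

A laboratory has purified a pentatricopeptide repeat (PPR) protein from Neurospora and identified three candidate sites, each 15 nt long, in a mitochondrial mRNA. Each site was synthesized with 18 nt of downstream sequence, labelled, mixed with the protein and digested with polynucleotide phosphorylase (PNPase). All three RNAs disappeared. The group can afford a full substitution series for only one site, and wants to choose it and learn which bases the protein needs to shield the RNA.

Retest all three candidates on RNAs that end 0–1 nt after the site before ordering any substitutions. A downstream flank gives PNPase somewhere to load, and this processive enzyme may then degrade straight through an occupied site, probably by displacing the protein. A tail of only about 8 nt can be enough. The empty lanes therefore exclude no candidate, and mutants built on these RNAs would have no protection to lose.

1. Give each RNA 0–2 nt upstream, a 5′ label and a 3′ hydroxyl. Include the longest native version of the motif. Allow roughly one nucleotide per repeat, remembering that searches can miss fungal repeats.
2. Start with trace RNA and about 1 µg protein in 15 µL, held on ice for 20 minutes.
3. Digest with 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate.
4. On a denaturing gel, divide the surviving full-length signal by that in a protein-only lane, which accounts for contaminating nucleases. Expect no shorter product and possibly only partial survival.
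5. Confirm that BSA fails to protect, that survival rises with protein dose, and that a nonbinding RNA of similar length and composition is degraded. Run a gel shift on any unprotected candidate before discarding it.
6. Build the substitution series on a specifically protected site, keeping the same end positions in every variant.

If the boundary is needed, map it separately with yeast Dis3 on an RNA with about 9 nt upstream and 12 nt downstream. The product should comprise the upstream flank, the site and another 3–5 nt.

This advice rests on qualitative evidence from one yeast protein, and results elsewhere are mixed. Check whether it applies by digesting the old and new RNAs side by side.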